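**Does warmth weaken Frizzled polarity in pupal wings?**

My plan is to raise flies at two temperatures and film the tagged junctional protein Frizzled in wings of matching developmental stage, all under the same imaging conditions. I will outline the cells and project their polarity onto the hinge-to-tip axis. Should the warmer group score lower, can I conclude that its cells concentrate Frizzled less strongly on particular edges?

First separate strength from direction. For myosin in the early fly germband, the tissue that elongates the embryo, alignment inflates the projected gap between normal and twist mutant embryos. Amplitude shows no clear gap, just a briefly, slightly faster rise in normal embryos. Labs get differing results, and Frizzled needs its own test, since tilted polarity could pass for weak polarity.

Fit each cell's boundary intensity to b + A·cos(2(θ − δ)), with θ measured around the cell from your axis and b its mean. Compare amplitude A, its rate of change and absolute tilt δ across pupae. Claim weaker polarity only if A is lower.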